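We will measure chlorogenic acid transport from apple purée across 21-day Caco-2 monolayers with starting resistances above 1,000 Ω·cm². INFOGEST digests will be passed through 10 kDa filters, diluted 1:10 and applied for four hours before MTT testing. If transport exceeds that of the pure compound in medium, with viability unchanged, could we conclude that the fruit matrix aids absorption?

Reviewer's comment: Immature monolayers are the usual concern, but your starting resistances dispose of that. What remains unestablished is whether the cells withstand the whole exposure. Injury accumulates, and can invalidate a system that began healthy. Some mouse cerebellar neurons, for instance, express a calcium indicator well at first, then degenerate for unknown reasons before the customary imaging date.

Your barrier could deteriorate during incubation, and the leak would be attributed to apple. At 1:10, a 10 kDa filtrate can sharply lower resistance even with normal MTT, so the conclusion would not follow.

Please use 3 kDa at 1:10 and include a water digest. Since other groups report mixed results, verify this by measuring resistance again at four hours. Accept transport values only when viability and the final-to-initial resistance ratio reach 80% of medium-only controls.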